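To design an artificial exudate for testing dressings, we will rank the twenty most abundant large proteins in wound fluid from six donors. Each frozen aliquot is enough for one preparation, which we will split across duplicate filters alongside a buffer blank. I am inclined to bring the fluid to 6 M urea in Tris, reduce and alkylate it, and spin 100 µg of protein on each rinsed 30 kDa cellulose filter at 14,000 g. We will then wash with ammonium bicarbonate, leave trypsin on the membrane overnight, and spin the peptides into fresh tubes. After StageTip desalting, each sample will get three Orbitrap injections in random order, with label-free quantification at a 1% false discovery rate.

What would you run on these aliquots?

With only one preparation per aliquot, the main concern is whether an abundant protein could be present and still fail to reach the instrument as peptides. Loss through the membrane seems unlikely for the proteins you want. Albumin, transferrin, immunoglobulin heavy chains and fibrinogen chains are comfortably above the cutoff, and unfolding makes them bulkier and easier to retain. Wound proteases may have cut some into pieces small enough to escape, but those pieces are no longer the large proteins your exudate is meant to mimic.

Digestion deserves a closer look, because wound fluid is rich in alpha-1-antitrypsin and alpha-2-macroglobulin, which could inhibit trypsin. Both need their folded structure to work, however, and should be largely disabled by urea, reduction and alkylation. The same treatment should suppress the fluid's own proteases. The bicarbonate washes then remove the urea and reagents before trypsin arrives, and 100 µg is an ordinary load for these filters.

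Albumin will dominate the spectra, which would matter if you were looking for cytokines. The top twenty should be well within an Orbitrap's reach, and depletion would distort the very composition you want to copy. Peptides also differ in how well they ionise, so proteins of similar abundance may swap places, particularly near the bottom of the list. Large proteins yield enough peptides to average out some of that bias, and I doubt the remainder would alter a dressing test. Your duplicate filters will expose uneven recovery, the blank will show handling contaminants, and random injection order keeps drift from lining up with donor.

I would run the preparation and analysis as you have described them, on all six aliquots.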